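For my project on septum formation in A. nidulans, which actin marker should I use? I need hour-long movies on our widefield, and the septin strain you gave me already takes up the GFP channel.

I'd use Lifeact fused to a bright red protein, ideally mScarlet-I, integrated as a single copy. Lifeact labels the contractile ring well in A. nidulans, red separates cleanly from your septin-GFP, and the longer excitation wavelength is gentler over an hour. If there's already a Lifeact-TagRFP or Lifeact-mRFP strain to hand, try crossing that in before building anything.

The main catch is that too much Lifeact stabilises actin and can delay ring constriction, so I'd set it up this way:

1. Keep expression low. With the alcA promoter, even glycerol can give too much Lifeact, so start with 2% threonine to induce it plus 0.01% glucose to partly repress it. That recipe is for cables labelled with Lifeact-GFP, so adjust the glucose for your red fusion. Ordinary glucose medium shuts alcA off, so use a weak constitutive promoter if you need that medium.
2. Screen several transformants and keep the dimmest with clear rings. Compare growth, tip shape and septum spacing with the parent, using calcofluor on a separate sample.
3. Grow germlings in glass-bottomed dishes, unsealed, at a steady 28 to 30°C. The first septum usually forms near the base of the germ tube after the third mitosis, at around eight nuclei, so choose germlings that haven't septated yet. Check from about ten hours on your first attempt.
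4. Start with a frame every 30 to 60 seconds, five to seven planes about 0.5 µm apart, and 100 to 200 ms exposures at low power. Image red first, use hardware autofocus if available, and record several positions to catch more events.
5. Check bleed-through with single-colour strains, and confirm that imaged cells septate as often as those in unilluminated fields.

If Lifeact disturbs septation, or you mainly care about the cables feeding the ring, red-tagged tropomyosin (TpmA) is the best alternative, on 2% glycerol if driven by alcA. It largely avoids the bright endocytic patches that add haze on a widefield, though it needs the same growth checks. I'd avoid tagging actin itself, since those fusions incorporate poorly into formin-built structures such as the ring.

If bleaching limits you, drop planes first. A single plane through the middle of the cell shows constriction nicely in a kymograph.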